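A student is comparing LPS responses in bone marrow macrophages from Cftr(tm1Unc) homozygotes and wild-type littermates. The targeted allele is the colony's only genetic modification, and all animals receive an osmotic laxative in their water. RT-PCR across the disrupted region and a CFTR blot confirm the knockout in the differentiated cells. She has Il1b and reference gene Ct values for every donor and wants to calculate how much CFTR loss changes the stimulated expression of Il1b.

Ct values arise because PCR roughly doubles its template each cycle until fluorescence crosses a threshold. Starting abundance is therefore proportional to 2^(−Ct).

Attributing a difference to CFTR also requires that the mutant cells lack it. That assumption fails in gut-corrected mice, whose FABP-hCFTR transgene supplies human CFTR to macrophages unnoticed by mouse-specific assays. This colony carries only the targeted allele, so there is no human gene to express. Her existing checks suffice, and the ordinary calculation applies.

Dividing Il1b abundance by reference abundance cancels differences in RNA input, giving a quantity proportional to 2^(−ΔCt), where ΔCt = Ct(Il1b) − Ct(reference). Dividing knockout by wild type then gives a fold change of 2^(−ΔΔCt), where ΔΔCt is the mean knockout ΔCt minus the mean wild-type ΔCt. This assumes a stable reference gene and near-doubling in both reactions.

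She should average technical replicates within each mouse, compare the stimulated ΔCt values between genotypes, and convert the difference and its confidence limits to fold changes. She can read the result as the effect of CFTR loss.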